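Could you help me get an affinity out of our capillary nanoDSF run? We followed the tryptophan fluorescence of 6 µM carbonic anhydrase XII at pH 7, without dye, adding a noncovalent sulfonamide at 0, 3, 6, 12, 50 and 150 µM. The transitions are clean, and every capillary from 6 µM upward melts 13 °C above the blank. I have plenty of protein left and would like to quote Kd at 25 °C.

Base the estimate on your blank and first saturated capillary, and display the higher doses unfitted. At equilibrium, Tm would continue climbing. Yours stops at one equivalent, perhaps because the inhibitor leaves too slowly during heating, which dye-free detection would not change. Since inferred Kd scales with free ligand, fitting everything would understate affinity.

First determine the active enzyme concentration and run closely spaced doses between 3 and 12 µM. At the first saturated dose, calculate:

ΔGu = ΔHu(1 − Tm/T₀) + ΔCp[Tm − T₀ − Tm ln(Tm/T₀)]

Ku = exp(−ΔGu/RTm)

Kd(298) = [Lt/(Ku − 1) − Pt/(2Ku)] exp[(ΔHb/R)(1/298 − 1/Tm)]

Use kelvin. T₀ is the blank's Tm, and Lt and Pt are total molar ligand and protein. Supply fixed values for unfolding enthalpy ΔHu, unfolding heat capacity change ΔCp and binding enthalpy ΔHb.

This approach has little validation, so test it by weakening binding at pH 5, using unfolding parameters measured there. Divide each Kd by (1 + 10^(pKs − pH))(1 + 10^(pH − pKz)), where pKs belongs to the sulfonamide and pKz to zinc-bound water. Intrinsic values within roughly twofold support your number. A wider gap leaves it unconfirmed.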